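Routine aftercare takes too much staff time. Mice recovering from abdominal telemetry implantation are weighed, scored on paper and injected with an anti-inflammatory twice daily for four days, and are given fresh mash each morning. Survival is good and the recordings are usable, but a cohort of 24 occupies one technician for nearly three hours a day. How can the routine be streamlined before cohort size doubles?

The biggest saving is handling each mouse once daily. Ask your vet about amending the protocol to a once-daily anti-inflammatory, with extended-release buprenorphine at surgery to cover the gaps. Carprofen in drinking water can remove more injections, but start it beforehand and inject for the first day, when drinking drops. Don't substitute meloxicam: mice clear it quickly and drink mainly at night, leaving daytime gaps, and prolonged high doses can injure the gut.

Combine weighing, scoring and dosing in one morning round, using a balance linked to a spreadsheet that flags weight loss. Make the second round a cageside check, supported by telemetry, and handle only animals of concern. Replace mash with diet gel cups, introduced before surgery.

Pilot this on your next 24, comparing time, weights and pain scores, and keep the second injection if recovery worsens. Staggering surgeries will then flatten the peak workload for 48.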